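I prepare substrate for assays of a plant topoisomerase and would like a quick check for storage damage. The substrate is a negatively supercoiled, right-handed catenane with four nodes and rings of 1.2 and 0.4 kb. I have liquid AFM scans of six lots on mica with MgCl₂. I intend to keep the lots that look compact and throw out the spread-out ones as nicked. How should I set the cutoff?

Establish which way the cutoff runs by imaging a deliberately nicked aliquot beside one confirmed as supercoiled on a gel. Your rule could discard your best lots. Small supercoiled DNA sheds most of its plectonemic crossings on Mg²⁺ mica, which you can verify with unlinked plasmids. Meanwhile, a right-handed link induces positive writhe, which can fold a nicked ring into a cluster but is resisted by negative supercoiling. Intact lots may therefore look more open. This is known for just one similar geometry, so let your two standards decide before discarding anything.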